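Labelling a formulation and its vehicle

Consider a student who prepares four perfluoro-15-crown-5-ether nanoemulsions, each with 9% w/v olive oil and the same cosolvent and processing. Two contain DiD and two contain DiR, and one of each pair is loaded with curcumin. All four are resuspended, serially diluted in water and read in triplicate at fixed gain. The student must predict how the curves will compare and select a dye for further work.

Expect the curcumin/DiD curve to lie below its control and the DiR curves to nearly coincide. Both dyes absorb far from curcumin, but wavelength alone cannot predict how molecules behave when crowded into one droplet. For each dye and dilution, calculate R = (loaded − blank)/(drug-free − blank). Select the dye, probably DiR, for which R stays at 1 within the variation among independent batches. Failing that, calibrate the formulations individually. Because this ranking rests on little evidence, confirm it for every new composition.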